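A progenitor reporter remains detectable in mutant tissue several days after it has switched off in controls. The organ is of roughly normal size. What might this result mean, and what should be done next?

The leading possibility is that the cells are differentiating late or incompletely, but first establish that the progenitor gene itself is still on. GFP and similar proteins can last for days, and normal organ size says little about whether the cells inside have matured.

- If differentiation is delayed or blocked, the endogenous progenitor transcript will persist and mature markers will be reduced. A later time point distinguishes a delay, which catches up, from a block.
- If the fluorescence is leftover protein, both endogenous and reporter transcripts will be gone and mature markers will be normal. Slower division can cause this by reducing dilution.
- If cells differentiate without shutting down the progenitor programme, individual cells will express both sets of genes, suggesting that your gene helps repress the earlier state.
- If only the transgene is misregulated, reporter RNA will persist without the endogenous transcript. Confirm this with a second reporter or an antibody.

The most informative next experiment is fluorescent in situ hybridisation, such as HCR or RNAscope, for the endogenous gene, the reporter and a differentiation marker. Sample mutants and siblings just before the normal switch-off, just after it and several days later, starting with around five or six animals per group from more than one cross. Count the proportion of cells in each state, blind to genotype. If in situs are impractical, qPCR on dissected or sorted tissue is a reasonable first pass.

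Match reporter copy number between groups and check staging against an unrelated landmark, since extra copies or general developmental delay can both prolong the signal. A mutant without the reporter will reveal autofluorescence from dying cells.

If the progenitor state really persists, add an EdU pulse and cleaved caspase-3 staining, because extra proliferation balanced by death could leave size unchanged. Then test organ function, and use inducible lineage tracing or photoconversion to see whether those cells eventually mature.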